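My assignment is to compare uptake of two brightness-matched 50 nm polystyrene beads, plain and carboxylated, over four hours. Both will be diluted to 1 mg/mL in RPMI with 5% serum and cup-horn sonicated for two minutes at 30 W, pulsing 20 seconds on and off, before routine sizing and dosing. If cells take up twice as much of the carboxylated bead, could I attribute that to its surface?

Two materials and one setting make me pause, since a default can flatter whichever candidate it fits. Adding aldehydes a day before copper, for example, makes one help kill bacteria while another, effective when added simultaneously, looks useless. The equivalent danger with beads is that sonication aggregates aminated polystyrene in this medium, so that a preparation effect passes for a surface effect.

That requires a bead which the setting treats badly. Mine are plain and carboxylated, and both stay well dispersed at exactly this size, concentration and power in this medium. I'll sonicate them identically, as written, and read a reproducible twofold difference as an effect of the surface.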